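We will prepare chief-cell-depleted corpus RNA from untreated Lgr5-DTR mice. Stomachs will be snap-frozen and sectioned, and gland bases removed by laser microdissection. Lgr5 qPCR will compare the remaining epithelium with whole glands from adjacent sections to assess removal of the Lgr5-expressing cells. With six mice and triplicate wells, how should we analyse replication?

Removal is being judged by one marker, which is unsafe if the cells left behind start expressing it. That can apparently happen after several days of toxin ablation, leaving Lgr5 unchanged although chief cells are gone. Laboratories differ on this, and toxin users should check with intrinsic factor staining.

That response, however, needs living survivors with time to transcribe. Your tissue is uninjured until frozen, and nothing is removed before then, so the comparison is sound.

Keep the qPCR as proposed. Average the triplicate wells, normalise to your reference genes, and calculate the difference in normalised Ct between trimmed and whole glands for each mouse. Report the mean and confidence interval of those six paired differences.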